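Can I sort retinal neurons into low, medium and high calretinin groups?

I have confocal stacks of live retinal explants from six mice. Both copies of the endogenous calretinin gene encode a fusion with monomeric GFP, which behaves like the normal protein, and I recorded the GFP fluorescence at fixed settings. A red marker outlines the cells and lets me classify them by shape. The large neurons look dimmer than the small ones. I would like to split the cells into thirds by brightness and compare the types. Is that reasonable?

Best answer: Yes, go ahead.

Ranking cell types by brightness becomes risky when the signal comes from an antibody. An antibody can label exactly the right cells and still stain one type disproportionately weakly, perhaps because fixation or a binding partner hides its epitope there. In that situation, you would confirm the order with an independent antibody before making groups.

Your signal comes from GFP fused to the endogenous protein. Each calretinin molecule is made with its own label, and nothing has to reach an epitope. This also differs from a Cre reporter, whose brightness reflects a separate promoter. You can use the ordinary analysis.

1. Check that the images are unsaturated, correct uneven illumination, and compare cells at similar depths so that light loss does not determine their order.

2. Outline the somata in the red channel and assign their types there. Drawing outlines from GFP would favor bright cells.

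3. Measure mean GFP intensity in each outline and subtract local background. Use the mean because you are interested in concentration, and summed intensity also grows with cell size.

4. Keep the cells that are clearly above background, and report the others separately. Divide each retained value by the median for that retina, sampling the same regions in every mouse.

5. Split the values at the one-third and two-thirds quantiles within each retina. Tabulate the fraction of each cell type that falls in each group. Show the continuous values as well, since thirds are convenient divisions and need not be natural classes.

6. Calculate the difference between large and small neurons in each mouse. Report the average difference with a confidence interval, using the six mice as your replicates.

If the large neurons are consistently dimmer, you can report that they have a lower somatic concentration of the tagged calretinin.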